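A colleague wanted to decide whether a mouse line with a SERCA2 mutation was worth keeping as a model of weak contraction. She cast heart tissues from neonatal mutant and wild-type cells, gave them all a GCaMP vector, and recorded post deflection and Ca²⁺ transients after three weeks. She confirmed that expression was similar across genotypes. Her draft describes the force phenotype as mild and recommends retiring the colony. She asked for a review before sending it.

Keep the colony until you have measured force without GCaMP. The sensor binds Ca²⁺ throughout culture, so it may have partly treated the mutants while weakening the wild types. Similar expression cannot rule that out. Cast untransduced, empty-vector and sensor tissues from both genotypes across independent isolations. Base the decision on 1 − (mean mutant force / mean wild-type force) in the untransduced group. Whether this mutation is susceptible is unknown, so also compare sensor with empty vector within each genotype, just as you would test a drug.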